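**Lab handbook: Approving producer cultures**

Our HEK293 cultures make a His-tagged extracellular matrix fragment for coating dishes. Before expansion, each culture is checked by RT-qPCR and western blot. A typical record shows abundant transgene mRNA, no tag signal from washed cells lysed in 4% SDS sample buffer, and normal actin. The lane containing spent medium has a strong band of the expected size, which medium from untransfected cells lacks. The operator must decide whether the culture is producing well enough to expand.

The strong band in the medium shows that the cells make the fragment and export it. Abundant mRNA with no protein anywhere would justify comparing lysis with and without 300 mM NaCl, because SDS alone can underrecover a cellular target. Here the product we collect is already in solution, and its measurement does not depend on extracting cells. Follow the normal procedure.

1. Collect medium after a fixed interval and count viable cells, because yield depends on both time and cell number.
2. Spin out cells and debris so that the signal represents released protein.
3. Heat equal volumes in ordinary reducing sample buffer, which is sufficient to prepare this soluble product for the gel.
4. Run control medium and a dilution series of purified fragment alongside the samples. These identify background bands and let you estimate yield from an unsaturated exposure.
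5. Expand cultures that meet the yield you need. A blank cell lane is no reason to reject one, since efficiently secreted protein may never build up inside cells.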